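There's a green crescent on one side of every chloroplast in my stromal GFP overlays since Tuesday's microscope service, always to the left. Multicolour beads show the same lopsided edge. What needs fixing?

The registration between your colour channels needs fixing. Beads showing the same edge put the fault in the microscope, and a constant leftward shift suggests something was moved or reset during the service.

- Most likely, a dichroic, filter cube or beam path is misaligned. Ask the engineer to reseat and realign it, including the lasers and pinholes on a confocal, and send your bead images.
- A stored channel correction may have been lost. Ask the facility manager to check it and recalibrate for your objective.
- A DIC prism left in the path can smear or double edges. Pull it out and reimage, which takes a minute.

To narrow it down, take stacks of 0.2 to 0.5 µm multicolour beads at the centre and corners of the field, then change objective. A shift with both objectives implicates the shared optics or software, while a shift with only one points to that lens or its calibration. After repair, bead centres should agree to within about a pixel, and it's worth checking z too.

Images taken since Tuesday are probably recoverable. Save bead stacks at your experimental settings before anyone adjusts anything, measure the offset, and apply it to copies with Translate in Fiji. Use the beads for this, since aligning on chloroplasts could erase real differences.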